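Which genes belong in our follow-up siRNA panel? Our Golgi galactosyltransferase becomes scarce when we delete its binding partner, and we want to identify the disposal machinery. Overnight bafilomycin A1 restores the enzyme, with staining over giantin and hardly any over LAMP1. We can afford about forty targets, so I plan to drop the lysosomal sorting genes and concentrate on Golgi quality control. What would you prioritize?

Keep the lysosomal sorting genes for now. Prolonged bafilomycin apparently blocks Golgi exit, so your enzyme may have accumulated upstream of its usual destination. Before ordering, isolate lysosomes from parental and knockout cells without bafilomycin, both untreated and after 24 hours of E64d, leupeptin and pepstatin A. Blot for the enzyme and its fragments, which staining can miss, normalizing to LAMP1. The inhibitors matter because digestion can erase evidence of arrival. If knockout lysosomes show enrichment in either condition, prioritize lysosomal sorting. A negative result cannot justify dropping those genes.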